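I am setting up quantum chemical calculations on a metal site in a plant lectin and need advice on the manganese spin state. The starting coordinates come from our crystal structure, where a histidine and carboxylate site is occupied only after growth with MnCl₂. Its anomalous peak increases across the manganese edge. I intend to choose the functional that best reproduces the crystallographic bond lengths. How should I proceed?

High-spin Mn(II) is the sensible choice, but your target distances may average two metals. Adventitious zinc can dominate such a site despite both the salt requirement and the manganese signal.

Before benchmarking, obtain an emission spectrum at around 12 keV. Then collect anomalous data on one crystal on either side of the manganese edge, the zinc edge (9.60 and 9.70 keV) and the edge of every other metal found. Compare site peaks after scaling to sulfur. If a competitor's edge shows a step, do not tune your functional against those distances as pure manganese values.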